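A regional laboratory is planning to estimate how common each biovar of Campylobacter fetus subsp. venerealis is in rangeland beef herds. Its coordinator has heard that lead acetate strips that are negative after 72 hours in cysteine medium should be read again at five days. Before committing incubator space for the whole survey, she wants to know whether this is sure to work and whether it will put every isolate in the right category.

**Question 1. Does the second reading really recover misclassified isolates?**

Yes. Some biovar intermedius isolates are negative at 72 hours, and most of them turn positive by five days, while biovar venerealis remains negative. Stopping early therefore inflates the venerealis share at the expense of intermedius. As a rough guide, waiting might shrink the missed fraction of intermedius from a fifth to a few percent. Those proportions may not carry over to her region, so she should log both readings and count the late positives herself.

**Question 2. Will it catch every intermedius isolate?**

No. Intermedius can remain negative despite having full-length L-cysteine transporter genes. Each isolate with a white strip on day five should go to transporter PCR, which yields 714 bp for intermedius and 310 bp for venerealis. The longer band establishes a genotype and is no demonstration that the isolate makes hydrogen sulfide.

**Question 3. What complete procedure should the survey adopt?**

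She should begin by admitting only isolates positive for both nahE and ISCfe1. Subsp. fetus usually blackens strips and has the intact transporter, so it could otherwise swell the intermedius count, and glycine tolerance does not separate the subspecies reliably. ISC2 primers are the better choice for ISCfe1 because, in simulations, they detect strains that the 2007 primers miss. The nahE requirement guards against their cross-reaction with at least one C. hyointestinalis strain.

Every batch needs three controls held for the full five days. An uninoculated vial and a biovar venerealis strain must leave their strips white, and a known sulfide-producing intermedius strain must blacken its own. A failure means checking purity and reagents before using that batch.

From valid batches, she should count all isolates positive by day five as intermedius and negatives with 310 bp as venerealis. She should list negatives with 714 bp as likely intermedius, giving strip and PCR results side by side, and book the incubator for five days per batch.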